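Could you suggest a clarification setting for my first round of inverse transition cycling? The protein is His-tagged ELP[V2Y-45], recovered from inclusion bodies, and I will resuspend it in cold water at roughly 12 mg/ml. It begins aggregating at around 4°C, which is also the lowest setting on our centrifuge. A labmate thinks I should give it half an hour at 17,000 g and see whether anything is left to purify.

An ELP's transition spans a range of temperatures, so yours can remain mostly in the supernatant even though aggregation starts near 4°C. It is worth purifying. However, the amount lost to the cold pellet rises with spin time, and half an hour can cost about a third of it. Pre-chill the rotor and spin for just 2 minutes at 4°C and 17,000 g. Some product will still sediment, and any cost in purity is unsettled. Carry the supernatant forward, and keep the pellet until you have seen both fractions on a gel.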